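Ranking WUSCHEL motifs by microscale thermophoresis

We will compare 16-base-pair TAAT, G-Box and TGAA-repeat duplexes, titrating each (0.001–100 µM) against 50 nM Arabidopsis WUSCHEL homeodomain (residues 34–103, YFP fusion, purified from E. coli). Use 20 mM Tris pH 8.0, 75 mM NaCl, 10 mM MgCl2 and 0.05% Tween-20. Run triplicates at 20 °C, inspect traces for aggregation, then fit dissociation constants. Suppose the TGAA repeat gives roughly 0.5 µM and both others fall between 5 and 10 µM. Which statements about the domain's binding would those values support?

I'll start with whether the protein uses up enough DNA to distort the tightest curve. At half saturation, 50 nM protein binds at most 25 nM duplex out of roughly 500 nM. That is a 5% effect, tiny beside a tenfold difference.

At the weak end, I need the titration to approach saturation. For constants of 5–10 µM, 100 µM DNA gives about 91–95% occupancy. The plateau is slightly extrapolated, and concentrated DNA could shift the signal nonspecifically, but even a twofold fitting error would only blur the order of the weaker pair.

I also wonder whether the repeat wins simply by offering two sites. Independent, equivalent sites would give roughly a twofold advantage, well short of the gap. Cooperative binding could contribute, but these curves don't count proteins per duplex.

I would conclude that the isolated homeodomain fusion binds this TGAA-repeat duplex with roughly 10–20 times higher apparent affinity under these conditions, equivalent to about 1.3–1.7 kcal/mol. TAAT and G-Box bind more weakly and similarly, and I wouldn't rank them without well-separated confidence intervals. The values alone don't establish dimerisation, cooperativity, how far the weaker motifs outperform nonspecific DNA, or occupancy by full-length WUSCHEL in plants.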